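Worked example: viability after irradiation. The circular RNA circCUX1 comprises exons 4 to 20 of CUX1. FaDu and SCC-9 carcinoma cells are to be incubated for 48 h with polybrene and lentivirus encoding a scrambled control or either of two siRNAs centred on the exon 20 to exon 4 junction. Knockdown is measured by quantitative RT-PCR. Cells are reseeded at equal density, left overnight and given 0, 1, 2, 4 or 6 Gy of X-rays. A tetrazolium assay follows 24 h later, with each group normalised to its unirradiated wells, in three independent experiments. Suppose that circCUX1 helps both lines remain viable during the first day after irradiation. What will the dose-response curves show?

RNA interference was developed on linear messages, but it needs only an accessible, largely cytoplasmic target, which exonic circles generally provide. You might worry about silencing linear CUX1 too. However, exon 20 joins exon 4 only in the circle, so the linear message offers each centred siRNA roughly half a site, too little for efficient cleavage. Seed-mediated repression is possible but unlikely to dominate. You can confirm this by measuring linear CUX1 alongside the circle, using random-primed cDNA because circles lack a poly(A) tail.

Tetrazolium assays rely on affected cells losing metabolic activity by the time of reading, whereas irradiated carcinoma cells often die only after several divisions. That would hide a purely clonogenic effect, but your premise is a viability difference within the first day, which this assay can register. Normalising to unirradiated wells removes baseline growth differences.

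You should therefore see all curves start at 100% and decline with dose, with both knockdown curves falling below the scrambled control in FaDu and SCC-9. The control decline will probably be shallow, and the separation clearest at 4–6 Gy. This would show reduced early viability after irradiation, leaving long-term survival to a colony assay.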